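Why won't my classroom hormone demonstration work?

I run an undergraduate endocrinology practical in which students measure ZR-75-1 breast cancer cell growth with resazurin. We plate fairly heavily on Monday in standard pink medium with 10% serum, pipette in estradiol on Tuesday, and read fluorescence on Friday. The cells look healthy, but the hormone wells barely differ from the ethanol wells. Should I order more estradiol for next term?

Best answer: Try changing the medium first. Breast cancer cells condition it with factors that mute their estradiol response, so flat readings need not mean serum estrogen has saturated the receptors. Stronger doses, repeat doses and top-ups don't clear those factors.

Plate about 10,000 cells/mL. On Tuesday, Wednesday and Thursday, have students remove all the liquid and immediately add fresh, warm medium containing 1 nM estradiol or matched ethanol. Few lines have been tested this way, so rehearse beside an unchanged plate and confirm by counting cells.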